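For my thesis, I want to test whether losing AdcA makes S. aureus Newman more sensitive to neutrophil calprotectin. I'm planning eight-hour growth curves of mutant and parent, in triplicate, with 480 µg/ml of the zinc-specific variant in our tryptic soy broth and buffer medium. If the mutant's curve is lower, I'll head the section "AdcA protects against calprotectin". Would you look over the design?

That heading requires wild-type protein. In Newman, the zinc-specific variant leaves the adcA mutant trailing its parent, whereas native calprotectin, with both zinc-binding sites intact, produces no detectable gap. Your lower curve would be real, but would describe only the variant's metal environment.

Grow both strains over several wild-type concentrations, scale each to its own no-protein control, and compare them. Add a strain missing both AdcA and Cnt so that a backup role can show. Present the variant curves separately, and let the wild-type curves decide your heading.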